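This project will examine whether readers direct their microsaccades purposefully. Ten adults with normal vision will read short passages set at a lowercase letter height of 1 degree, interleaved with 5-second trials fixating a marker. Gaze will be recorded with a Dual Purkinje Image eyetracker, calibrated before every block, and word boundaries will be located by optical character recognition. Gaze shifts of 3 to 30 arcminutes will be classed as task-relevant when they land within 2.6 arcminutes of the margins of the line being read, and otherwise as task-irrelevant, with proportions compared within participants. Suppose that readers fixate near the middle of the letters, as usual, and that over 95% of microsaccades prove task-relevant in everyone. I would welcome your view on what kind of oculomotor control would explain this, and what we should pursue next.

It helps to put the size of the target beside the size of the movements. Your lowercase letters are 60 arcminutes tall, so a reader fixating their middle is 30 arcminutes from either edge. Adding the tolerance puts the boundary 32.6 arcminutes away, and further if ascenders and descenders define the line. Your largest microsaccade is 30 arcminutes. From the centre, even a maximal, perfectly vertical one lands inside the accepted band.

Scatter in starting position allows a few misses, but not many. A typical movement of roughly 15 arcminutes would have to start about 18 arcminutes off centre and head almost straight outwards. Microsaccades also tend to be horizontal even without text. Randomly directed movements could therefore readily score above 95%, so the measure is saturated before any purposeful control comes into play. I take your criterion to include the line itself, since hitting only narrow strips at its edges would require nearly every movement to be maximal and vertical. Tracker error of a few arcminutes is too small to alter this.

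The result would show that readers keep their gaze on the line, but it would not identify any kind of microsaccade control. Purposeful targeting remains possible and essentially untested.

I would first compute the chance score by keeping each real starting point and attaching randomly rotated movements, then movements drawn from that person's marker trials, which preserve the natural horizontal bias. I expect both to score near the ceiling too. Then use an outcome that can fail, such as whether movements bring gaze closer to the word centre or an unread word ending more often than shuffled movements do. Smaller text, with letters roughly 10 arcminutes tall, would make the line criterion informative, though you would still need those baselines and would be counting some ordinary reading saccades as microsaccades.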